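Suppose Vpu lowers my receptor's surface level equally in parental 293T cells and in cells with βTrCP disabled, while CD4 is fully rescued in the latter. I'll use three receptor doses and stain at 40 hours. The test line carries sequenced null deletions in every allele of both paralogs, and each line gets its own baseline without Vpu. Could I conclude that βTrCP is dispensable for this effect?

Best answer: You'd be excluding an enzyme because one target failed to recover while another did. That inference is risky when a blocker might leave some of the enzyme's activities intact. F-box-deleted βTrCP, for example, can rescue a control yet miss a dependent target at every tested dose, for unknown reasons.

That kind of false negative requires the downregulation to go on depending on βTrCP that is still in the cell. Your line has no functional copy of either paralog, so whatever Vpu accomplishes there, it accomplishes without them. CD4 rescue would confirm the loss functionally, and the titration covers differences in target abundance.

So yes, report that surface downregulation doesn't require βTrCP in these cells over that range, and proceed to other ligases or trafficking routes.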